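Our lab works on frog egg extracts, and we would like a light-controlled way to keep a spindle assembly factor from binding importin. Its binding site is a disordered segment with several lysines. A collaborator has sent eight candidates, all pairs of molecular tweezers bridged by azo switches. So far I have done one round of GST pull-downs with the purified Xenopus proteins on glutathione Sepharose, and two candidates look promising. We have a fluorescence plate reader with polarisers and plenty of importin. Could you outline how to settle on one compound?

Shortlisting those two now could discard your best inhibitor. Bridged tweezers can adsorb to glutathione Sepharose, depleting the compound or tethering prey, so effective ones may look inert. Compare all eight by fluorescence anisotropy.

1. Incubate bait-free beads with prey and each candidate. Lasting yellow colour or extra retained prey invalidates that pull-down, but the candidate stays in.

2. Order a Cy5-labelled peptide covering the segment. Using about 50 nM in PBS with matched solvent, titrate importin to saturation for the uninhibited KD.

3. Prepare each isomer separately. For arylazopyrazoles, use 520 nm for E and 365 nm for Z, and ask your collaborator about other switches.

4. Preincubate fresh peptide with each candidate at one shared, soluble concentration, starting near 20 µM. Do this before adding importin, as tweezers may not displace a tight complex. Order would be irrelevant at true equilibrium, so standardise timing and watch for drift.

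5. Titrate with an importin stock containing the same peptide and compound concentrations.

6. Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F). Here S = F + x + KD, F and x are total peptide and importin, and r0 and rmax are the anisotropies without importin and at saturation.

7. Divide each apparent KD by the uninhibited value. Keep the largest reproducible shift and drop candidates indistinguishable from solvent. A good inhibitor may give roughly tenfold or more. These numbers are not IC50 or Ki values.

8. Extend curves that fail to plateau, since a high R² can accompany a poorly determined KD. Compare confidence intervals and accept ties.

9. Record total intensity, run a free-dye control, and check for aggregation. Tweezers can quench the label, which alone does not show competition.

Experience with this approach is limited, and it detects inhibitors better than it orders them. Confirm with full-length pull-downs where step 1 permits, and test your extracts separately, because preventing peptide binding does not prove that existing complexes will break.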